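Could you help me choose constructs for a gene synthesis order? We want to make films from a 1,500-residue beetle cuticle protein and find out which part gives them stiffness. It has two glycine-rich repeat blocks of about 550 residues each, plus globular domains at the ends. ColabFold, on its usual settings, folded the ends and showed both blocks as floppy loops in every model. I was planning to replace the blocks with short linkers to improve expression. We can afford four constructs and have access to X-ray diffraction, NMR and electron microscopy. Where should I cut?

Hold the order until you have checked the alignment under those loops, because you could be deleting the part that provides stiffness. ColabFold searches with MMseqs2, which can leave repeats almost without aligned sequences. AlphaFold2 then tends to draw coil in every model. Jackhmmer sometimes finds hundreds of times as many matches and turns that coil into a reproducible candidate fold.

First, plot the number of non-gap sequences per residue in your present alignment. If both blocks are deeply covered, a new search is unlikely to help. Otherwise, split the sequence into two pieces under about 1,000 residues, each with one intact block and its neighbouring domain. Do not mask the repeats.

Next, run Jackhmmer on each piece against UniRef90, small BFD and MGnify, and pool the hits. Begin by requiring at least 50% query coverage and 20% identity, treating both as adjustable. Overlay the old and new depth plots to verify that the blocks themselves gained sequences. Reduce the coverage cutoff if it strips out homologues of the short end domains.

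Then generate five models per piece using eight ensemble passes, a separate setting from recycles, and relax them with Amber. Look for the same topology across models, independent runs and both blocks. Record each domain's depth and pLDDT under both searches.

If a fold recurs, even at pLDDT around 50, use it as an alignment-dependent hypothesis for placing generous boundaries. I would order each intact block alone, one block with its end domain, and your linker version as a control. Don't design point mutations from the atomic details.

This approach has limited evidence behind it. Matches may reflect composition alone, predicted solenoids can be spurious, and your blocks may truly be flexible. Compare simulated diffraction and predicted chemical shifts with measurements on the films, check strand distances against NOE contacts where obtainable, and measure any fibrils by microscopy. Circular dichroism alone cannot reliably distinguish polyglycine-II structure from disorder.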